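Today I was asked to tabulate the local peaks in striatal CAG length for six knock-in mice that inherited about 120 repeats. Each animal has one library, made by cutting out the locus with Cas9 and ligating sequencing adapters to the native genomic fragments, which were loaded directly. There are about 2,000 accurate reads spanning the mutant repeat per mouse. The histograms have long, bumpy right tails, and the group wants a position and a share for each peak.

Bumpy tails make me ask how many original molecules stand behind each bump. When long repeats go through PCR, local peaks can move and change height from tube to tube, possibly because only a small, unknown fraction of the templates amplifies. Data of that kind need several independent reactions per animal.

These fragments went onto the sequencer without being amplified. Each read represents an original molecule, so I know the sample size, and ordinary counting statistics apply. A peak holding 5% of 2,000 reads rests on 100 molecules, giving a relative error of about 1/√100, or 10%.

I will therefore use the one library per mouse that we have. I will fit a Gaussian mixture to each animal's read lengths, choose the number of components by the Bayesian information criterion, and bootstrap the reads for confidence intervals. The table will give each peak's position, share of reads and supporting read count, with intervals on the estimates. No further bench work is needed, so I can start fitting this afternoon.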